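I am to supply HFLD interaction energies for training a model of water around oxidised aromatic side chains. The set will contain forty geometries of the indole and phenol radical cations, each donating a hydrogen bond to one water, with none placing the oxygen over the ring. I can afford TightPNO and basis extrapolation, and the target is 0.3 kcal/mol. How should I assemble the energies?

The obvious fear with radical cations is hemibonding, which HFLD can badly underbind, but these are all hydrogen-bonded contacts.

What I need to settle is whether two terms that get added together must come from the same starting point. One of them has a technical requirement, and tidiness tempts me to apply it to both. But a requirement of one calculation says nothing about what makes the other accurate, and a needless restriction can leave out something useful.

My dispersion term must have a restricted determinant. If I also took the Hartree–Fock term from one, I should expect errors of about half a kcal/mol with restricted open-shell (ROHF) orbitals and nearly one with quasi-restricted orbitals (QROs). The missing ingredient may be spin polarization. No general direction of error is established, so I couldn't subtract an offset, and the model would learn the errors as chemistry.

I will therefore take the reference energy from unrestricted Hartree–Fock (UHF), which typically brings such complexes within about 0.2 kcal/mol. Its poor MP2 performance doesn't apply to HFLD. My script will form the counterpoise-corrected interaction energy from the UHF energies of complex and fragments, then add QRO dispersion. It will also log ⟨S²⟩ for every open-shell species and flag deviations of around 0.2 or more for inspection. Only where I find strong contamination will I compute QRO and ROHF totals too, checking disagreements against DLPNO-CCSD(T).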